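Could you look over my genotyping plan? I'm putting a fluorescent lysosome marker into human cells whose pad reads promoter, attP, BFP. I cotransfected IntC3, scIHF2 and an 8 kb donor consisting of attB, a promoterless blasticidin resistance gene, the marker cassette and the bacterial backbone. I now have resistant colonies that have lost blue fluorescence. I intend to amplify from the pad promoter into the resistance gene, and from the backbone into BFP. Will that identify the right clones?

Targeted colonies arise when the integrase crosses genomic attP with a site on the donor, opening the circle there and inserting all of it. When a plasmid offers both attB and attL, IntC3 tends to use attL, and primers designed around attB can miss the insertion. Your donor has only attB, so the ordinary attP × attB map applies and your primers are right.

1. Expect pad promoter, attR, resistance gene, marker cassette, backbone, attL, BFP. The attL here is simply a product of integration. This arrangement explains both the resistance and the loss of blue signal.
2. Run your two PCRs as planned, with parental DNA and donor plasmid as separate negative controls. Put the backbone primer near the end that adjoins attB, facing that site.
3. Subclone colonies positive for both products, and sequence the bands to confirm attR upstream and attL downstream.
4. Check the internal order by PCR, and assess copy number on a Southern blot using a fragment that extends into neighboring genomic DNA.

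Clones that pass can go on to imaging.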